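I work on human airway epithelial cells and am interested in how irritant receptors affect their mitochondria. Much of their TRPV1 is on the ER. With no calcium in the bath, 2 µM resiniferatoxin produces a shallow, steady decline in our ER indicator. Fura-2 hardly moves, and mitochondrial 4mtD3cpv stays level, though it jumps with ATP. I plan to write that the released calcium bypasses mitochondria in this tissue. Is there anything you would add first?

I would repeat the matrix measurement with mito-R-GECO1 before writing that sentence. Your traces are also what you would see if mitochondria took up a little calcium. Gradual release is opposed by ER reuptake, leaving Fura-2 nearly still and the matrix close to 0.1 µM. That is well below the 0.6 µM Kd of 4mtD3cpv, but near the roughly 0.14 µM reported for mito-R-GECO1. The ATP jump is far too large to establish your detection limit.

1. Revisit the dose with your ER indicator. Go as high as 10 µM, which TRPV1 in this location may require.
2. Introduce mito-R-GECO1 and allow 48 hours for expression.
3. Work at room temperature without added calcium and with 1 mM EGTA, capturing red fluorescence at 5-second intervals.
4. Record before addition and through the first several minutes of drug. Early timing is essential, as a 30-minute exposure can loosen ER–mitochondria contacts and turn the increase into a decrease.
5. Close each run with 1 µM ionomycin to test the sensor and the stores. Give sister cultures 100 µM ATP.
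6. Express each cell's background-corrected change as a fraction of its baseline, (F − F₀)/F₀. Count responders and judge amplitudes against vehicle at the same time points.
7. Test specificity by silencing TRPV1 and by pretreating with 10 µM 5′-iodoresiniferatoxin. Include a blocker-only group, since the blocker can reduce the signal.
8. Repeat the treatment with a matrix pH reporter, because alkalinization can mimic uptake with this probe.

The advantage of mito-R-GECO1 is not well established across cell types, so run your FRET sensor alongside it at the final dose. A TRPV1-dependent red signal at stable pH would mean that calcium does arrive. If that trace is also level despite confirmed ER release, report that you detected no matrix rise.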